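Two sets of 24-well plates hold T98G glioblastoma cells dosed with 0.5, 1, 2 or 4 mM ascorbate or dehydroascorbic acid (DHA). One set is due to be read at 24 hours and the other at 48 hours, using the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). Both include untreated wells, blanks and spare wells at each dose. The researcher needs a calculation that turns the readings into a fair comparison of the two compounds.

Begin with how the light is produced. Cellular esterases cleave MUH into a fluorescent product, so the signal above background depends on the number of cells times their average activity. With every quantity expressed as a fraction of untreated, M = n × e, where M is fluorescence, n is cell number and e is activity per cell.

Reading M as cell number assumes that e equals one. This can work for ascorbate yet fail for DHA, where fluorescence may hardly change despite a protein deficit approaching half. Increased activity in the remaining cells could explain that, but the mechanism is untested and the evidence covers only a few glioblastoma lines.

Sulforhodamine B (SRB) supplies a signal independent of esterases: S = n × p, where p is relative protein per cell. In the same well, n cancels, leaving M/S = e/p. A ratio well above one shows that the assays cannot both be tracking cell number, and counts establish which is. This leads to the procedure, provided untreated wells lie within both linear ranges.

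1. Wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red. After up to an hour at 37 °C, read at 355 nm excitation and 460 nm emission.
2. Wash twice with cold PBS straight away. Fix in 10% trichloroacetic acid at 4 °C for 30 minutes, rinse four times with water, and dry.
3. Apply 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse with 1% acetic acid, and dry.
4. Dissolve the dye in 10 mM Tris base and measure absorbance at 520 nm minus 620 nm.
5. Report 100 × (treated − blank) / (untreated − blank) for both assays at each dose and time.
6. Count cells in the spare wells.

If S and n fall while M stays near one, rank the compounds by SRB and counts. Because slower growth also lowers n, demonstrating death takes a dead-cell stain.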